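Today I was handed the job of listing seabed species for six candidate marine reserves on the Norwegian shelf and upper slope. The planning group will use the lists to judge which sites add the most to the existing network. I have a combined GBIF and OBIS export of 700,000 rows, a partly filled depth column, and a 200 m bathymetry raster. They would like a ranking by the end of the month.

The ranking depends on which rows I call benthic. If I simply delete everything beneath the raster, I could lose about half the rows with depths, mainly on the shelf, and find only one in twenty or so of the remainder on the bottom. Real seabed samples have almost no room for error, so a well-surveyed reserve could look poor. That explanation is plausible rather than established, and other people's outcomes vary. I need my own numbers.

First, I will split the area at the 500 m contour and exclude rows that claim deeper water while sitting on the shallow side. I expect a fraction of a percent. This cannot reveal errors within either zone, so it gets its own line in my report.

Second, I will flag rows without depths and give them zones by position. They remain useful for overall coverage and richness.

Third, I will make both depths positive downward and compute d = sampling depth − seafloor depth. Reported depth accuracy will set my tolerance t. A row is planktonic if d < −t, benthic if |d| ≤ t, and below the seafloor if d > t. That last group stays on file, outside the habitat split, with a separate reported total. Coastal rows without pixels get another count.

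Fourth, I will run all this on a random sample before telling the planners how much is usable.

Fifth, I will map the flags and tabulate them by source, station, decade and zone. Small offsets would suggest resolution mismatch, while large or constant ones would send me to the metadata.

Finally, I will vary t without assuming that widening it restores most rows. I will also trace familiar bottom dwellers such as sea pens, since my labels describe only position. If those animals are mostly flagged, or the reserves change order, I must tell the group that the ranking depends on the filtering.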